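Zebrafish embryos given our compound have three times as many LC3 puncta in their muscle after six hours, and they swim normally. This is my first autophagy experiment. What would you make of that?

It's a promising sign that the compound affects autophagy, but you can't yet say in which direction. LC3 puncta accumulate both when more autophagosomes form and when their clearance by lysosomes is blocked. Normal swimming argues against gross toxicity, but fits either explanation at six hours.

The next experiment is a flux test, which asks whether your compound still adds puncta when degradation is already blocked.

1. Split one clutch into vehicle, compound, lysosomal inhibitor, and compound plus inhibitor, with matched DMSO. Rapamycin at about 1 µM is a useful positive control for induction.
2. Try 100 mM ammonium chloride for the last four hours as the inhibitor, or bafilomycin A1 at around 100 nM. Pilot the dose first, because you need a tolerated block that more inhibitor doesn't strengthen.
3. Image the same somites in 10 to 15 embryos per group with identical settings, and count puncta per muscle area blind. Average within each embryo and repeat with three clutches.
4. Compare the combination with inhibitor alone. Clearly more puncta in the combination supports increased formation. If it matches inhibitor alone, and the inhibitor adds little to your compound, clearance is probably blocked. If the inhibitor alone does nothing, sort that out before interpreting the rest.

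Confirm the result with an LC3-II western blot on the same four groups, using about 20 to 30 deyolked embryos per sample and a 15% gel. Bear in mind that this reports on the whole animal and may dilute a muscle-specific effect. If you can get a tandem mCherry-GFP-LC3 line, it gives a good independent answer in muscle. More red-only puncta indicate delivery to acidic lysosomes, whereas mostly yellow puncta suggest a block.

One quick check is worth doing first: image compound-treated embryos without the reporter or primary antibody, since some compounds fluoresce and collect in lysosomes. If you use GFP-LC3, compare siblings of similar brightness, because high expression can produce aggregates that resemble autophagosomes.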